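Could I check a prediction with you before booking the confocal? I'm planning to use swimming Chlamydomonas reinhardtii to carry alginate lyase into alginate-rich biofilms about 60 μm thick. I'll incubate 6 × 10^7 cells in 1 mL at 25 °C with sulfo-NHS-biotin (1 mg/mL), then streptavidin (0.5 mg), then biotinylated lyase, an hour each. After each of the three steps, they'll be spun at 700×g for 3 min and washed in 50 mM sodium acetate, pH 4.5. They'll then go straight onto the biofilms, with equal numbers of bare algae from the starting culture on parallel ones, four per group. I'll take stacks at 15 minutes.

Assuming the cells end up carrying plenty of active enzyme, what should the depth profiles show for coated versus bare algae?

Your prediction depends on both groups swimming when they reach the biofilm, so it helps to compare their histories. The bare cells come straight from culture, while the coated cells have had three hours of labelling, three rounds of spinning and three washes in acetate at pH 4.5. The spins are gentle, and a protein coat should slow swimming only modestly, but the wash is much more serious.

Acetate at pH 4.5 is essentially the standard pH shock used to remove Chlamydomonas flagella. Roughly two thirds of your 50 mM buffer is uncharged acetic acid, which enters the cell, acidifies the cytoplasm and triggers calcium-dependent flagellar shedding within a minute or so. Each wash lasts longer than that, so I would expect nearly all the cells to be affected. They may regrow flagella during the incubations if the medium is neutral, but the last wash removes them again just before use. Regrowth takes roughly 60 to 90 minutes, and repeated acid exposure could delay it or kill some cells. At 15 minutes they will have stubs at best.

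Your bare cells escape this treatment, so you would be comparing immotile, enzyme-bearing cells with swimmers. The lyase may soften the matrix beneath cells that settle, but it provides no propulsion.

I would therefore expect the coated algae to lie mostly on or above the biofilm surface, no deeper and probably shallower than the bare algae, which may push a little way in. That would say little about whether lyase helps a swimming cell penetrate. Before booking, switch to a near-neutral wash such as HEPES, keeping Tris and other amines out of the biotinylation step, and put the bare cells through the same handling. Check that both groups swim just before loading. Only then would deeper penetration by coated cells be a reasonable prediction.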